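A biochemist assembling a translation system from purified parts naturally assumes that an omitted enzyme is absent. Yet nucleoside diphosphate kinase arrives with other components, one of which can retain it through stringent purification for unknown reasons. Making more then seems to achieve little. Generally, whatever accompanies the materials also treats the control.

**Worked case**

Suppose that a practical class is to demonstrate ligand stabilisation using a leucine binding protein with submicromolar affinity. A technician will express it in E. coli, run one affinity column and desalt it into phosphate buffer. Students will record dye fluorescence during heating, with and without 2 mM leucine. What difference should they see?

Host leucine corresponds to the stray kinase, and the binding protein to the component that probably carries it in. The two curves may therefore lie close together, persuading students that leucine does not bind. Since this carrier cannot be omitted, it has to be emptied.

How complete the masking can be is known from experience, not equilibrium theory. Millimolar ligand can leave a routine preparation unmoved, although the same protein shifts roughly 10 °C when exhaustively dialysed. The technician should use about four consecutive dialyses with strong agitation, because escaping ligand tends to rebind. Before class, rerun the leucine comparison at 20–40 µM protein, and judge the demonstration only on that stripped material.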